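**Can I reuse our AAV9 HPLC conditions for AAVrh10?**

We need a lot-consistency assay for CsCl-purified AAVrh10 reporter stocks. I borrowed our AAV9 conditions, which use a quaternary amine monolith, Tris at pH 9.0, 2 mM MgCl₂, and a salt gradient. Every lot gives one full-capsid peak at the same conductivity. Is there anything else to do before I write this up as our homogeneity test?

**Best answer:** First compare 2, 5, and 10 mM MgCl₂ in both mobile phases, because magnesium governs resolution here. Full capsids displaying the VP1-unique region pass through CsCl and can sit under an apparently clean peak. In AAV8, they separate late at 10 mM but mostly merge without magnesium. Although 2 mM can suffice for AAV9, neither setting is established for your serotype. If a late peak emerges, reinject it to confirm its position and probe intact particles with an antibody to that region. Adopt the concentration that resolves it best.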